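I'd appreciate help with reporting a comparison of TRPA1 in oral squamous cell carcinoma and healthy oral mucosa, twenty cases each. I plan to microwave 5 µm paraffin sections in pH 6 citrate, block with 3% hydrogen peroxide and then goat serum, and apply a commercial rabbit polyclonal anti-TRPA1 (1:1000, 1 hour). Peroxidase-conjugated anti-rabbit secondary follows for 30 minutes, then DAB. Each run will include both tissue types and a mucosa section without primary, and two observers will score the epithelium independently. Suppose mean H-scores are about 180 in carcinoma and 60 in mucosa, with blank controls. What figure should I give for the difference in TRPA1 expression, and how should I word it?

The subtraction gives me 120 H-score points, but I first need to know what the brown signal represents. The blank section shows that the secondary antibody and endogenous peroxidase aren't producing it. It says nothing about what the primary binds, and agreement between observers cannot settle that either.

That gap matters for this target. TRPA1 is generally a low-abundance membrane channel, and commercial antibodies against it often have poor specificity. A polyclonal applied to heat-retrieved tissue could recognise a much more plentiful protein. To mislead me, that protein need only be more abundant or accessible in carcinoma, which differs from normal mucosa in keratins, metabolism and differentiation. Cross-reactivity could therefore account for the whole difference, and nothing described makes that unlikely. Peptide preabsorption wouldn't resolve it, because the peptide also blocks antibodies that cross-react through the same binding site.

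I'm also wary of dividing 180 by 60. An H-score weights ordinal intensity grades by the percentage of cells, and DAB deposition isn't proportional to antigen. Even with a perfect antibody, that ratio wouldn't mean three times as much protein.

So I wouldn't give any figure for TRPA1 expression from these data alone. I would write: "Epithelial immunoreactivity with a polyclonal antibody raised against TRPA1 was higher in carcinoma than in healthy mucosa (mean H-score 180 versus 60; difference 120 points, 95% CI [x to y]; n = 20 per group). Antibody specificity was not established in these tissues." To attribute the difference to TRPA1, I'd test the same lot on fixed, paraffin-embedded TRPA1-expressing cells and matched negative or knockout cells, then look for agreement with RNA in situ hybridisation on adjacent tissue sections. Until then, whether the channel itself is increased remains open.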